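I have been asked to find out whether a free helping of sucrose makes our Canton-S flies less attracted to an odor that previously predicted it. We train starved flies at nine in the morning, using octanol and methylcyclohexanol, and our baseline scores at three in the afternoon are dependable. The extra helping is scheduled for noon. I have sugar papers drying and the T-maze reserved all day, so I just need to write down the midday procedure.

My instinct is to rerun the sugar step in the maze, but that would probably leave memory intact and mislead me. At noon I will instead tip the flies into housing-type agar vials lined with dried sucrose paper for five minutes, alongside plain-paper controls, then back into sugar-free vials. The odor bottles stay closed, because even an unfamiliar smell accompanying the sugar protects the memory. Simply leaving the training context is not what counts, as vial-trained flies respond in vials too. Nobody knows which vial feature matters, so I will copy our starvation housing closely.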